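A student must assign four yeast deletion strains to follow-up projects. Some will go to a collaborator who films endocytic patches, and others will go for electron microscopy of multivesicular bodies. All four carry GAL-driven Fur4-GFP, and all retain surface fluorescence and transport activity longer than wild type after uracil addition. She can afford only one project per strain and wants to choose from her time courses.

These time courses arise from two opposing flows, as Fur4 enters the cell and some returns from endosomes. Slow entry and increased return both prolong surface activity.

Question 1. What further measurement does she need?

She needs clearance with recycling blocked. She should add 0.1 mg/ml cycloheximide, follow uptake for up to two hours, and compare each strain's slope of log percent initial uptake with that of wild type.

Question 2. How can she verify the block?

Evidence for it is narrow, so she should test vps37Δ beside her strains. After 90 minutes in galactose, 20 in glucose and 60 without carbon, she refeeds glucose with or without cycloheximide. In vps37Δ, only drug-free cells should regain surface Fur4 within an hour.

Question 3. Which strains go where?

Those still slow in cycloheximide go for patch imaging. Those slow only in uracil probably recycle more and merit the multivesicular body work, ideally after she confirms normal surface ubiquitination. Normal clearance in the drug is no reason to discard a strain, because sorting mutants can look just like that.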